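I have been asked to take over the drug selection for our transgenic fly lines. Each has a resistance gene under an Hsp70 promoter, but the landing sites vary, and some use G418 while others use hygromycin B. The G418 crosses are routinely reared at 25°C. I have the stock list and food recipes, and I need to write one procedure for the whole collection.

I cannot simply copy the G418 routine, because leaky expression may leave hph carriers dying alongside non-carriers. I will plan on heat shocking hph vials at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup. The evidence is narrow and insertion site matters too, so I will test each line and its non-carrier background across doses, with and without heat. Dividing adult counts by those from vehicle vials given the same heat treatment will identify the lowest dose that kills every non-carrier while sparing carriers.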